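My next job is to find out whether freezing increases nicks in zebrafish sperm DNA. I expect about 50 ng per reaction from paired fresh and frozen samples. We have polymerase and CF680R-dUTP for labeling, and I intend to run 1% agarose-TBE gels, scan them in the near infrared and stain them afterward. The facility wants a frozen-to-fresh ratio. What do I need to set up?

The light in each band will come from dye incorporated at nicks, plus anything else fluorescent that ends up there. That second part matters, because CF680R-dUTP carries impurities that comigrate with DNA. Experience is limited but consistent. If both samples share that background, my ratio slides toward one and freezing looks gentler than it is.

I still want this dye, since its brightness makes it the first to try below 100 ng. So I'll spin every stopped reaction through a P30 column.

I also need two tubes with DNA and the usual dye but no polymerase. One stays unpurified to show what this batch contributes, and the other goes through a column to test my cleanup. Both belong beside my weakest sample, presumably fresh sperm. I don't know what the impurities are, but these controls reveal background regardless.

Columns lose DNA, so I'll divide each 700 nm signal by its band's stain signal. If background survives cleanup, I'll try another batch or dye. If it clears and fresh sperm stands above the control, I'll report the ratio.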